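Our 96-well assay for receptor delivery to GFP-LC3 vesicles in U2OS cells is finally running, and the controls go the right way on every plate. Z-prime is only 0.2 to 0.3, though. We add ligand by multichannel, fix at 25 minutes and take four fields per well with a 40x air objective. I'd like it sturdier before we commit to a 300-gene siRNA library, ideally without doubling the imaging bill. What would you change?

I'd first try a 20x objective of about 0.75 NA. Four fields then capture roughly four times as many cells for the same number of images, and too few cells is the likeliest limit on a rare-event readout. Check on one control plate that vesicles still segment well, and aim for at least 300 to 500 cells per well.

You can test this beforehand on existing data. Recalculate the control standard deviations using one, two and four fields. If they nearly halve from one to four, sampling dominates and more cells will help. If they barely move, plot the values by plate position. Gradients following pipetting order suggest timing, while a rim suggests evaporation or temperature.

For timing, add prewarmed ligand and fixative in the same order at the same pace, keeping the plate on a 37°C block. Adding concentrated PFA directly to a final 4% avoids an aspiration step. Run one time course from 15 to 60 minutes and choose a plateau if there is one, using saturating ligand. For edge effects, rest freshly seeded plates at room temperature for 30 to 60 minutes and fill the outer wells with medium.

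Reanalysis costs no imaging. Exclude dying cells and GFP extremes, then compare the fraction of receptor vesicles that are LC3-positive with their LC3 intensity over local background. If expression varies widely, sort a narrow, low GFP population.

If the window itself is small, slow turnover so that brief encounters accumulate. Try E64d and pepstatin A at 10 µg/ml each, or 75 to 100 nM bafilomycin A1 from one to two hours before ligand until fixation. Bafilomycin helps with IL-10RB, but receptors differ and it blocks V-ATPase-driven LC3 recruitment. Include drug-only wells and adopt it only if Z-prime improves.

I wouldn't hold out for 0.5, as 0.3 to 0.4 is workable for a replicated siRNA screen. Confirm that with actual siRNA controls, such as ATG16L1 and non-targeting, six wells each scattered across every plate. Then screen in independent duplicates or triplicates, normalise per plate, and retest hits with individual siRNAs. Record cell number, receptor uptake and total LC3 puncta too, so that toxic genes and general uptake defects are easy to spot.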